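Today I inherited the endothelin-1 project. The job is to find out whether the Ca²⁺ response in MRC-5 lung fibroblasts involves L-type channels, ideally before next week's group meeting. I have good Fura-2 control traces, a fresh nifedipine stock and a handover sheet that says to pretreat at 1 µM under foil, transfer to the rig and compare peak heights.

Before blocking anything, I need to know whether these cells have working channels. I'll give 50 mM KCl, taking out the same amount of NaCl, and then endothelin. A response to endothelin alone would make L-type involvement unlikely and send me towards Ca²⁺ removal and add-back.

The time under foil bothers me. Nifedipine can push Ca²⁺ up in lung fibroblasts, and I would miss it. I'd subtract an inflated baseline, or stimulate cells with depleted stores, and call the difference block. That effect isn't widely established, so I need to look for myself.

If potassium works, I'll start the camera two minutes before the drug and leave it running for ten minutes afterwards, with the reservoir covered and brief exposures every ten seconds. Vehicle gets identical handling. I'll plot each cell's ratio minus its pre-drug mean.

Only a flat trace lets me go on to endothelin. Even a passing bump means vetting an unrelated blocker, because arithmetic cannot refill stores. I'll claim L-type involvement only if a blocker that is quiet alone cuts both the potassium and endothelin signals.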